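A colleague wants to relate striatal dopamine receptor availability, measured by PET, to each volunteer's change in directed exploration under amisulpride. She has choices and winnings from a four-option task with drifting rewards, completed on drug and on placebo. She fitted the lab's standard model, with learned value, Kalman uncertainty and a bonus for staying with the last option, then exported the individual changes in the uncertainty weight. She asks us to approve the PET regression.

The exported scores need refitting first. A stay bonus covers one trial, while people repeat choices from further back. That remaining repetition favours familiar options and lowers the fitted uncertainty weight. Her scores may therefore mix changes in exploration with changes in perseveration, and a receptor correlation could reflect either or be hidden by their cancellation.

She should fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], where μ is the Kalman mean and H summarises all preceding choices. H starts each session at zero, and after each choice every option follows H_i ← H_i + α(1[i chosen] − H_i). Both ρ and logit α need hierarchical drug shifts, alongside β and the exploration weight φ.

For U, she should compare Kalman uncertainty with a tally of distinct alternatives tried since i was last selected, which may predict at least as well. Cross-validation should also test the trace against her stay bonus.

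Little evidence shows how far drug estimates will move. She should confirm by simulation that individual φ shifts are recoverable and do not follow shifts in ρ or α, then carry them, with their uncertainty, into the PET regression.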